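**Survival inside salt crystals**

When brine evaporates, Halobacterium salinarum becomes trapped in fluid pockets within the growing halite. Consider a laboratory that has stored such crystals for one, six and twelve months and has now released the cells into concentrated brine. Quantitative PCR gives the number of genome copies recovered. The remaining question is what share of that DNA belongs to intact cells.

Propidium monoazide (PMA) prevents exposed DNA from amplifying, but routine treatment overstates survival here. Salt impairs the dye, and the S-layer appears to obstruct it. Simple dilution, meanwhile, can lyse living cells.

Two measures are jointly necessary: conversion to spheroplasts in a protective buffer, and a long amplicon. Together they leave under 0.1% of the dead-cell signal. Roughly 2% remains without spheroplasting, and over 10% with a 100 bp target.

Pelleted cells are resuspended in 2 M NaCl, 25 mM KCl and 15% sucrose, then given 5 mM EDTA for ten minutes, until live rods become spheres. Half the suspension receives 50 µM PMA. Both halves undergo ten minutes of darkness and 40 minutes of 470 nm light on ice. After tenfold dilution in water, a target near 580 bp is amplified.

The intact share is approximately 2^−(sample ΔCt − live ΔCt), where ΔCt is the delay caused by PMA. Live controls should show almost none, and heat-killed controls at least ten cycles. The evidence covers only one strain, so tolerance in stored cells should be checked against colony counts made before spheroplasting.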